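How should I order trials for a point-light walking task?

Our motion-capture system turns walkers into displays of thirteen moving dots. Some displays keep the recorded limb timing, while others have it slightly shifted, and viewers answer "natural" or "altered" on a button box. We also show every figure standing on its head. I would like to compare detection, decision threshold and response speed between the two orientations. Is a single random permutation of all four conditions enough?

I would keep orientation constant within each run. An upside-down walker already looks unnatural, so your second manipulation resembles one of your answers. With everything permuted together, viewers may favor "natural" simply because a figure is upright, and may lose extra time adjusting to inverted figures. Both would masquerade as perceptual findings.

Give half the viewers the upright run first and the rest the inverted run first, with a rest in between. Use the same walkers throughout, randomize equal numbers of natural and altered displays within runs, and enable the buttons once the dots disappear.

For each viewer's run, set H = P("natural" | natural) and F = P("natural" | altered). Apply the inverse cumulative normal, z, to get sensitivity, d′ = z(H) − z(F), and criterion, c = −[z(H) + z(F)]/2. Compare these and log response times across orientations, including run order as a factor. A real sensitivity difference should persist.

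I am extrapolating from limited evidence on faces. To check it for walkers, assign viewers randomly to separated or permuted versions with matching trial totals, and test the version-by-orientation interaction.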